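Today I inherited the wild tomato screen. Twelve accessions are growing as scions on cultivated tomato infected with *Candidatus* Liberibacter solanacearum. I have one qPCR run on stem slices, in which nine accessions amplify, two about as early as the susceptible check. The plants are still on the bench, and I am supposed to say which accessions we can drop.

I can't drop any yet. The stock may be feeding bacteria into those stems, and qPCR counts dead cells too. In citrus, even strongly positive shoot tips can accompany negative leaves and budwood that transmits nothing. Whether tomato behaves likewise needs checking. I'll test leaves repeatedly, graft tips onto healthy susceptible plants, and finally cut the scions back and test their new leaves. Reproducible leaf infection or transmission comparable to the check will justify dropping an accession. Those staying negative in all three tests, while the check turns positive, remain candidates.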